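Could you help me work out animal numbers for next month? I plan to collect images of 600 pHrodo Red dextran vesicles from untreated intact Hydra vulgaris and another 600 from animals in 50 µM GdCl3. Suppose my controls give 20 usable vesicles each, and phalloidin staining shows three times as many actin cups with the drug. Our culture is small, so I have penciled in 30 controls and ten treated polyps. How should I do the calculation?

Pencil in 30 treated polyps as well. In intact Hydra vulgaris, this dose can markedly increase cups without detectably increasing vesicles labeled by a short pHrodo pulse. If your treated animals yield what controls do, ten will give you about 200 of the 600 you need. The extra cups might fail to close, or the dye might miss their vesicles, but the cause is unknown.

1. Base the budget on vesicles. Divide the target by the control yield, which gives 600 / 20 = 30 animals per group. Make sure that yield comes from intact animals, because amputated, threaded columns have a different cup baseline and drug response.

2. Measure cargo in a pilot. Incubate animals for 20 minutes in about 5 µg/ml pHrodo Red dextran (10,000 MW), with or without 50 µM GdCl3.

3. Wash them in Hydra medium, anesthetize them in 2% urethane and image immediately. Urethane is cytotoxic, so stagger the animals to keep any from waiting in it.

4. Count fluorescent puncta over the same area and depth, with the same settings in both groups. Work out usable vesicles per animal, and repeat on another day.

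5. Revise the treated number to 600 divided by the measured treated yield. The control figure is only a starting estimate, so be ready to add animals as well as to spare them.

6. If your conclusions require knowing whether the cups close, add a second experiment. Let the drug act first, then pulse treated and control animals with pH-insensitive dextran, ideally alongside pHrodo in another color. Score cups, vesicles and total internalized signal after washing and after a short chase. If a gain appears only with the insensitive dye or the chase, try changing tracer or timing first.

Reserve 60 animals plus those for the pilot, and release treated animals only if the vesicle gain is real and repeats under your conditions.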